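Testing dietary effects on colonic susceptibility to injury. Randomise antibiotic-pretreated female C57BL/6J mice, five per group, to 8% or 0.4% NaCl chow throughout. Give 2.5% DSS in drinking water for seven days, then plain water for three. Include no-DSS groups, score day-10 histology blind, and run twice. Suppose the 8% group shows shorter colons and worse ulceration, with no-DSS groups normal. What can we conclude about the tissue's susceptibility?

The drinking-water DSS model was established in mice eating ordinary chow. It treats concentration in the bottle as a measure of dose, which works only if the groups drink similar volumes. Mice eating 8% NaCl lack that property, because excreting twenty times the control salt load requires much more water.

As a rough estimate, a control mouse drinking 3–4 mL daily takes in 75–100 mg of DSS. A mouse on 8% salt might drink two to three times as much, taking in roughly 150–300 mg. The extra water is largely absorbed upstream and excreted in urine, while the poorly absorbed DSS continues to the colon. Raising bottle concentration merely from 2% to 3% can markedly worsen colitis, so this difference could account for the entire result.

The normal no-DSS groups show that salt alone causes no visible injury, but they cannot distinguish a more vulnerable colon from a more heavily dosed one. Antibiotic pretreatment does not remove the difference in thirst, and a second run would reproduce it.

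The result therefore shows that high-salt chow worsens colitis under this protocol, but it does not establish greater tissue susceptibility. The likeliest major contributor is greater DSS intake. Water consumption should be measured and DSS concentration adjusted to match milligrams consumed per gram of body weight, or a fixed dose should be given by gavage. Worse injury at matched exposure would support increased susceptibility.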